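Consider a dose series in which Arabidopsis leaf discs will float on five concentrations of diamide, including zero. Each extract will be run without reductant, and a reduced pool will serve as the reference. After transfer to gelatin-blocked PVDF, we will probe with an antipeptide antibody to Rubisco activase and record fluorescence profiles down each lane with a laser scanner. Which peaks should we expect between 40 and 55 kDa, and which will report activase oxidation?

Each profile is the sum of antibody bound to activase and antibody bound to anything else. Activase contributes isoforms at about 43 and 46 kDa. Oxidant favors a disulfide form of the larger one, which runs slightly faster and merges with the reduced form on reduction. That shift reports oxidation.

Also expect a peak near 50 kDa that is stronger in unreduced lanes, even without diamide. It lies on the Rubisco large subunit (RbcL), the dominant leaf protein, and probably reflects nonspecific binding. Since background and a true complex can both fade with reductant, subtracting the reference profile cannot distinguish them.

The controls follow from that sum. First, overlay a total-protein profile to locate RbcL, and provisionally count a coincident peak as background. To test it, remove the activase contribution by running unreduced knockout extract with equal RbcL. An unchanged peak is off-target, a smaller one may be mixed, and a lost one depends on activase, although it still needs independent proof that it contains activase.

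Build the dose curve from the larger isoform's shift, with the RbcL peak outside the integration window.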